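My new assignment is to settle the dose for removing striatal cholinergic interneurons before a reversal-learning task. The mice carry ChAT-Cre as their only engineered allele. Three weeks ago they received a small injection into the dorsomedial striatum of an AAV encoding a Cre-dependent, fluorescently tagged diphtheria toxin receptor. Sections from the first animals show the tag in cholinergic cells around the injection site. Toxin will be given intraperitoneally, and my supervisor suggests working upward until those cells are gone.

The main thing to settle is which cells can have the receptor. When marker genes drive it from an inherited allele, any organ expressing those genes may be vulnerable. In Tmem119-Cre, Cx3cr1-LSL-DTR mice, for example, lung interstitial macrophages disappear at doses well below those that reduce microglia. With that kind of design I would screen expression across the body and add low doses and early peripheral harvests.

Our mice inherit only Cre. The receptor arrived in a small local injection, and the sections show it where we intended. Cholinergic cells in the gut may make Cre, but they have no receptor construct for it to switch on. My supervisor's approach fits, so I will do the following.

First, I will give separate small groups vehicle or increasing doses within our approved range, all from one toxin lot. I will stop escalating when cell loss levels off or the animals show poor tolerance.

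Second, I will include toxin-treated mice that received a fluorophore-only vector. They will reveal effects of surgery, virus and toxin that do not depend on ablation. Every animal gets daily weight and condition checks.

Third, I will collect brains about two weeks after dosing, when training would start. These neurons do not grow back, so waiting will not hide their loss.

Fourth, I will count ChAT-positive cell bodies in matched sections with the groups concealed. I will also count them in neighboring accumbens and basal forebrain to define the lesion's edges, and inspect NeuN staining for general damage. If survivors lie mostly outside the transduced area, I need better vector coverage, since more toxin will not fix that.

Finally, I will take the lowest well-tolerated dose that gives consistent local loss into the reversal task, and verify placement and depletion in each mouse afterward.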